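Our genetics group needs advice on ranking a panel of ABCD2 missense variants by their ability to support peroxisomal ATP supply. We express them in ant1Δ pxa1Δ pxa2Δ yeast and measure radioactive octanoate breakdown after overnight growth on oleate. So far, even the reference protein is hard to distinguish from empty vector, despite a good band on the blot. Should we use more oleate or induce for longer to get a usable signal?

Take the oleate out altogether. Cells convert it to oleoyl-CoA, an ABCD2 substrate that appears to compete with ATP, so functional and defective proteins can look alike. Avoiding that substrate matters more than strong induction, and ethanol-grown yeast has adequate β-oxidation capacity.

1. Use CTA1 or another promoter active without oleate, and preculture for at least 24 hours in selective 0.5% glucose medium.
2. Grow overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, plus supplements. Exclude the oleate ester Tween 80 too.
3. Repeat your assay, dividing labelled CO₂ plus acid-soluble products by time and cell number.
4. Once reference ABCD2 clearly exceeds identically grown empty vector, rank the variants by their gain over that baseline.

Competition remains an inference, which you can check by seeing whether added oleate reduces the reference gain. Evidence that ABCD2 carries ATP comes from oxidation alone, so verify important variants with a peroxisomal ATeam sensor before calling them ATP transport defects.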